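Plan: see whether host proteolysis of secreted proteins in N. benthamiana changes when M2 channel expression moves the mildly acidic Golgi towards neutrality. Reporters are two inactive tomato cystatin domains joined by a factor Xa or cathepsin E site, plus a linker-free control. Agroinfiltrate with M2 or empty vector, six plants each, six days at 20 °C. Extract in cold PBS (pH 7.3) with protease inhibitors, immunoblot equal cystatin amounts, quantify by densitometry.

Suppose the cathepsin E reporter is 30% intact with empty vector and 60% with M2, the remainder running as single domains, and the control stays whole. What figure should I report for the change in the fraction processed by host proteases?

Report a fall in the processed fraction of the cathepsin E reporter from 70% to 40%. That is 30 percentage points, or about 43% in relative terms, and should carry a confidence interval from the six plants per group.

The products run as single domains and the linker-free control stays whole, which places cleavage in the linker. Could the pH shift alone change how often that linker breaks? Uncatalysed peptide bond hydrolysis at 20 °C and mildly acidic to neutral pH typically takes years, so six days could not produce cleavage on this scale. Cold extraction with inhibitors also limits cutting after harvest. The difference reflects reduced processing by host proteases.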